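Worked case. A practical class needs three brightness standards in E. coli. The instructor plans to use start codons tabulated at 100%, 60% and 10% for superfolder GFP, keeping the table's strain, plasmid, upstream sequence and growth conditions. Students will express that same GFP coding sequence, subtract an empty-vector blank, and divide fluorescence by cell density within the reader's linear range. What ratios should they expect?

Unequal culture densities might seem a threat, but the readings are normalised for them. A subtler issue is reliance on someone else's calibration, which misleads when the new case differs in a property built into the numbers. Thus guide positions that suit one RNA-editing enzyme can fail with another, possibly because it binds RNA less well. Start-codon strengths likewise move severalfold and change order when the downstream gene changes, so a new gene is best tuned by randomizing its start and screening.

That failure requires a difference between the calibrated construct and the one in use. Here the coding sequence is the very one tabulated, in the same surroundings, so any effects of mRNA folding or nearby starts are already included. The instructor should build the three chosen variants and expect roughly 100:60:10, within ordinary experimental scatter.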